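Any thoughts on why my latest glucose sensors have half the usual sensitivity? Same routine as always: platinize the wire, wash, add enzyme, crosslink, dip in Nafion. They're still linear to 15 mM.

My best bet is less active enzyme on the wire, most likely from an aging glucose oxidase stock. A thicker Nafion coat comes a close second, because the bottle concentrates as solvent evaporates. Linearity to 15 mM doesn't settle it, although a wider linear range and slower response than usual would favor the Nafion.

First, test an older good sensor, if you have one, in the same solutions. If that also reads low, check the reference electrode, temperature and glucose stock. Freshly dissolved glucose needs to stand overnight, because the enzyme only uses the beta form, and using it early can easily halve the response.

Next, add about 10 µM hydrogen peroxide at your usual potential and compare a weak sensor with a good one. A normal peroxide response points to the enzyme layer. Make fresh enzyme solution, preferably from an unopened vial, and use fresh crosslinker, keeping the time exact because excess crosslinking costs activity. Wash thoroughly after platinizing too, since leftover acidic plating solution, especially with lead in it, can inactivate the enzyme.

If the peroxide response is also halved, look at the Nafion or the platinum. A slow rise suggests thick Nafion, so use a fresh bottle or one fewer dip. A normal rise time suggests a poorer platinum deposit. Run a voltammogram of a freshly platinized, uncoated wire in 0.5 M sulfuric acid and compare its hydrogen adsorption charge with your usual value. If it is low, or the deposit looks gray rather than velvety black, replace the plating bath and check the exposed length. Wash by dipping, as a hard jet can knock platinum black off.

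If that leaves it unclear, make three sensors with fresh enzyme, three with fresh Nafion and three as usual, calibrating before and after the dip to see where the signal goes. The present batch is still usable with individual calibration, provided the sensitivity holds over several days and ascorbate rejection is normal.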